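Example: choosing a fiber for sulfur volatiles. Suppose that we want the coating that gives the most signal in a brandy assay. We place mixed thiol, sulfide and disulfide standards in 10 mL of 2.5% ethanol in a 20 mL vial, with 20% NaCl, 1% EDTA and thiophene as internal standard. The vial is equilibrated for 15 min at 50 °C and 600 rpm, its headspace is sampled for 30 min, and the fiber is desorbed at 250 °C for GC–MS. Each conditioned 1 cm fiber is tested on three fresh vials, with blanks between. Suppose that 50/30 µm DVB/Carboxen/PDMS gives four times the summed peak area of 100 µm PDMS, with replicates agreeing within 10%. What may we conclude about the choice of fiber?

Let's imagine that we choose the mixed coating and the brandy assay later disappoints, despite clean blanks and tight replicates. What could those controls have missed?

Working back from the final number, we first meet the sum. A few strongly responding disulfides could dominate it and hide weak thiol signals. Thiols can also oxidise to disulfides on a fiber or in the hot inlet, reproducibly and with nothing appearing in the blanks. EDTA limits metal-catalysed oxidation in the liquid but cannot protect those later steps. Some conversion is plausible, but it mostly moves signal between peaks and is very unlikely to create a fourfold gain. Carboxen's micropores retain small volatiles much better than PDMS does, so we already have a good physical explanation. The individual peaks in our existing chromatograms will show whether any target loses out.

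One step further back, we reach the matrix. The mixed coating has limited adsorption sites, and brandy brings esters and higher alcohols that our standards lack. These could displace sulfur compounds, while absorptive PDMS would be less affected. To reverse the ranking, however, they would have to remove more than three quarters of the mixed fiber's signal relative to PDMS. We have already tested in 2.5% ethanol, and bringing brandy to that strength dilutes its other volatiles about sixteenfold. Some suppression is likely, but a reversal is not, especially for light compounds that PDMS barely collects.

We may conclude that DVB/Carboxen/PDMS gives more total signal under these conditions and is the right choice of the two, since a fourfold difference dwarfs 10% scatter. We should take it forward with brandy diluted to 2.5% ethanol and calibrate in spiked matrix as usual, without assuming that every compound gains exactly fourfold.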